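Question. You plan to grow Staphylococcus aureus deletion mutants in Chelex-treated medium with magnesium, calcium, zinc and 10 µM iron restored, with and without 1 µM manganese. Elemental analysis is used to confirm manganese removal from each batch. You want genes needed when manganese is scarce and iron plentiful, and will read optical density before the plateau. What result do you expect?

Model answer. Incomplete stripping is the obvious worry, but every batch is checked.

One nutrient is withheld while a possible substitute is supplied. That misleads when the substitute relieves a shortage we meant to study in its absence. Just 1 µM iron can rescue a mutant that copes poorly without manganese, probably because some enzymes accept either metal, so a general search for such genes should omit iron.

Here, however, plentiful iron is part of the question. A mutant that it rescues is a correct negative. I would run the screen as planned and divide each mutant's blank-corrected density by that of wild type. Any relevant mutants should score below one without manganese, and closer to one with it.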